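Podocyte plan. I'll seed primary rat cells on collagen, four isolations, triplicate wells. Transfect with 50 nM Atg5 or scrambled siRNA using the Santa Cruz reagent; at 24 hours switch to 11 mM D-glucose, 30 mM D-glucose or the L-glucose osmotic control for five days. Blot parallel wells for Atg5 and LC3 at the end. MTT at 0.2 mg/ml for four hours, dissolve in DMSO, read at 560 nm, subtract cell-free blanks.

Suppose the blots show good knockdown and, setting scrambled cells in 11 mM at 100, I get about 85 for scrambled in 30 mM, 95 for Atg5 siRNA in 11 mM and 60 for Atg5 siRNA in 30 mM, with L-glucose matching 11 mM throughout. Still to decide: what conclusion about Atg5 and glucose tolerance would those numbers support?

I need to compare each high-glucose value with its own baseline. Scrambled cells fall from 100 to 85, a 15% loss, while Atg5-depleted cells fall from 95 to 60, about 37%. If the two insults acted independently, I would expect 0.85 times 95, or about 81. Getting 60 leaves roughly 21 points of extra loss, and the L-glucose result argues against osmolarity as the cause.

Could the transfection itself be hurting these primary cells? It could, but the scrambled wells receive the same reagent and RNA dose, so shared toxicity is already in the baseline. To create this pattern, the harm would have to be specific to the Atg5 sequence and emerge mainly in high D-glucose. With knockdown alone costing only 5%, general toxicity is a poor explanation. An off-target effect remains possible, though less likely than the intended one, and an independent siRNA or rescue would address it.

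I also have to consider what MTT counts. Formazan reflects both cell number and reducing activity per cell, and glucose and autophagy can each affect the latter. More sugar alone does not explain a selective drop in the knockdown, but part of that drop could be metabolically impaired survivors or slower growth. That limits whether I can call it death, while leaving the greater sensitivity intact.

Provided the interaction holds across the four isolations, I would conclude that Atg5 helps podocytes tolerate five days of high glucose: depletion has little effect at 11 mM but increases the loss of MTT-measured viability at 30 mM from about 15% to about 37%, independently of osmolarity. Reduced LC3-II would support protective autophagy as the explanation. I would need cell counts or a death marker before saying that the missing signal represents dead cells.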